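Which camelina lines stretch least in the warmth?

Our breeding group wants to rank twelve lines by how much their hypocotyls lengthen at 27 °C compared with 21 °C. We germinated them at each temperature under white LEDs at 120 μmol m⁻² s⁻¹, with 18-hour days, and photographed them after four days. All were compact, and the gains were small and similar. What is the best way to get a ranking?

Most people would first measure more seedlings, keeping the light that gives such tidy controls. However, that light may be hiding the trait. Without long nights, Columbia Arabidopsis warmed from germination barely responds at 100 μmol m⁻² s⁻¹, because cryptochrome 1 restrains elongation. It responds strongly near 10, or at 100 after a cool start, and short days can permit a strong response in bright light.

Those values have a narrow basis and may not hold for camelina, so try complete combinations on a few lines:

1. Keep long days and warmth from germination, comparing intensities of 10, 40 and 100.
2. Keep long days at 100, but give four days at 21 °C before four at the assigned temperature.
3. Use eight-hour days at 150 for seven days from germination.

Give each its own cool controls, with at least 30 seedlings per group and three biological replicates. Calculate 100 × (warm mean − cool mean)/cool mean. Then rank all twelve under one combination that gives a large, repeatable response. Show lengths as well, because tall controls shrink percentages, and treat the ranking as specific to those conditions.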